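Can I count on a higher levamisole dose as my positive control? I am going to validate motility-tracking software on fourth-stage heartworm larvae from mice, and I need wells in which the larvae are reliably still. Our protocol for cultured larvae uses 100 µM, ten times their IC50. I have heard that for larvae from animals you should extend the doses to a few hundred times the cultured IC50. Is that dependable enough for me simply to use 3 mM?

Confirm by eye that the dose stops your mouse-reared larvae before using it to judge the software. At your usual 100 µM they stay fully motile, so a tracker that correctly detected movement would appear to fail.

Going higher is a sensible way to search, but I would not promise paralysis at 3 mM. Put a few mouse-reared and age-matched cultured larvae side by side in vehicle, 10 µM, 100 µM, 1 mM and 3 mM. Omit anything that precipitates, keep the pH and solvent matched, and follow them for six days, including your intended recording time. The cultured group shows whether the stock is working.

If the mouse-reared larvae cross 50% immotility, run a finer series around and above that point. Your control needs essentially complete stillness, which takes more than an IC50. If they never cross, record the IC50 as above your highest usable dose.

Adopt levamisole only at a concentration you have seen stop these larvae. If there is none, use heat-killed larvae as the tracker's motionless reference.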